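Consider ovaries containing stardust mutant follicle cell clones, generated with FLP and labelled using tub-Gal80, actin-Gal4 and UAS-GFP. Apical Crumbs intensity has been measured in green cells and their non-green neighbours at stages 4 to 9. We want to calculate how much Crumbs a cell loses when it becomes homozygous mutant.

Let mutants average M and other cells W. From stage 6, Gal4 probably outcompetes Gal80, leaving a fraction f of green cells non-mutant. Green cells then average (1 − f)M + fW, so the observed loss shrinks to (1 − f)(W − M). Evidence for this leak is slim, so check matched FLP-negative ovaries.

Recovering W − M requires f near zero. Therefore, measure before stage 6, or genotype by loss of ubiquitin-driven nuclear GFP. That alternative admits another impostor, the healthy-looking damaged cell missing GFP and Crumbs, so dissect gently, pipette after fixing, and seek twin spots.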